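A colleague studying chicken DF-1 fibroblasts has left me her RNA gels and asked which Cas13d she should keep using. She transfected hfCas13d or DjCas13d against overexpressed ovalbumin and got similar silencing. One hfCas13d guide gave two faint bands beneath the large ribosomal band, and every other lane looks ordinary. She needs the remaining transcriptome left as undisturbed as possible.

Bands like these arise when activated Cas13d cuts rRNA, a substrate that some orthologs appear to favor more than others. An enzyme can spare it and still derange hundreds of genes, as DjCas13d can, so I cannot count these gels against hfCas13d.

I will coexpress untargeted mCherry with each enzyme in triplicate. At 48 hours, I will divide background-subtracted fluorescence with the ovalbumin guide by that with the enzyme's non-targeting guide. Given matching knockdown, she should keep whichever is nearest one. Evidence comes from mammalian cells, so RNA-seq should confirm it in chicken.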